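A common test of whether a peripheral protein needs PI(4,5)P2 at the plasma membrane uses rapamycin to recruit a phosphatase to a Lyn11-FRB anchor. For at least one oligomerizing, lipid-binding protein transiently expressed in COS-7 cells, co-expressing the anchor itself lowers membrane localization. The usual controls hide this: the dead-enzyme group also contains the anchor, and normalizing each cell to its pre-rapamycin signal resets the lowered baseline to 100%.

Why the anchor does this is unknown. Soluble mCherry causes no clear loss, which argues against a general co-transfection effect. It isn't established whether other proteins, cell types or tethers behave alike, so check your own system.

The same protein barely responds to rapamycin-triggered depletion that releases a PI(4,5)P2 reporter, yet loses localization under constitutive depletion. Ionomycin releases it within minutes, but also disturbs other lipids. Whether the anchor causes the weak rapamycin response is unknown. One possible explanation is that the assembled protein holds on through oligomerization or other membrane contacts, with or without the anchor.

Before adding rapamycin, image the protein alone and with the anchor, matching expression, total DNA and time after transfection. Keep lipid reporters in separate wells, because several of them also lower this protein's localization.

Calculate localization as L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. Compare unnormalized L across conditions. Image free EGFP to find the floor, since even a cytosolic protein scores above zero. Complete release leaves a normalized signal of about 100 × L(EGFP)/L(baseline), so a lower baseline leaves less room to see a fall.

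If the anchor lowers L, the first thing to try is less anchor or another tether. Neither is an established fix, so confirm that the baseline recovers and that rapamycin still releases the PI(4,5)P2 reporter.

Check a weak or negative rapamycin result without the anchor. A workable way is to co-express constitutively active 5-phosphatase IV for 14 hours, comparing against inactive enzyme and the protein alone. Confirm that a PI(4,5)P2 reporter leaves the membrane while a phosphatidylserine reporter stays. Loss specific to the active enzyme supports lipid dependence, direct or indirect. It doesn't show that the anchor masked a response, since enzyme and timing also differ.

If the anchor leaves L unchanged and well above the floor, read the rapamycin experiment as a test of retention over minutes, where a negative still allows a role in recruitment or assembly. If the anchor lowers L, treat a negative rapamycin result as inconclusive and run the constitutive test.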